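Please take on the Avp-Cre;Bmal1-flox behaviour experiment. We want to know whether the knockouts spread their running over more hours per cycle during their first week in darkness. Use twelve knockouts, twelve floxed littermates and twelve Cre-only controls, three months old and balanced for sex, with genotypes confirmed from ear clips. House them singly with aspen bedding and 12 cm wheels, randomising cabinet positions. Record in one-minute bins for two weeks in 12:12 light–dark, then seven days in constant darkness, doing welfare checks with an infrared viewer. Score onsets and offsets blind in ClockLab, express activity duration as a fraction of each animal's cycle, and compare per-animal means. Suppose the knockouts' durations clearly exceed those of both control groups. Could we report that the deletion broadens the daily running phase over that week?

Seven days gives only about six or seven complete cycles, so I first weigh the likely signal against scoring error. Onsets are usually sharp, while offsets might be uncertain by roughly an hour each night. Averaging over the week brings that to around half an hour per mouse, small beside a broadening of a couple of hours. The rhythm may still be expanding on day seven, which would matter for a steady-state claim, but the question concerns only that first week.

A longer period could also stretch the active phase without changing its share of the cycle. As a rough example, moving from 23.7 to 24.5 hours would add only about 25 minutes to a twelve-hour active phase, and expressing duration as a fraction removes that effect. An error of twenty minutes in estimated period would shift the fraction by little more than one percent of its value, too little to produce a clear separation.

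Could the measure hit a ceiling? If running filled almost the whole cycle, onsets and offsets would lose their meaning. Yet even expansion from roughly twelve to eighteen hours leaves six hours of rest, and deletion confined to Avp cells leaves much of the clock network intact. Complete loss of rhythm within a week seems unlikely and would be obvious during scoring. Weaker running would tend to shorten the detected phase, working against the supposed result.

Wheel habituation takes roughly one to two weeks, which the baseline allows. Normal mice also spread their activity after release into darkness, but both control groups undergo the same transition, and together they account for the Cre transgene and floxed allele. Infrared checks should not reset the clock.

I would go ahead as planned. If the knockouts clearly exceed both control groups, I am confident we could report that the deletion broadens the daily running phase during the first week in constant darkness, with little risk of that wording misleading anyone.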